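RNA staining is supposed to show where a conditional deletion has removed a receptor from the mouse brain. According to my reading, a region can look nearly untouched while many of its neurons lack receptor currents, probably because expressing cells mask the rest. One has to record from individual neurons.

Sound emissions from the ear are similarly used to vouch for outer hair cells. In old mice they can stay almost youthful despite heavy losses, possibly because the survivors suffice. One has to count the cells. In neither case do the convenient measure and the underlying quantity fall together.

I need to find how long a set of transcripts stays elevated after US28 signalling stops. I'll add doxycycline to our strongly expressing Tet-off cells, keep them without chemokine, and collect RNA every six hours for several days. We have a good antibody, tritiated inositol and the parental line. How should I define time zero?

My clock depends on two quantities declining in step, yet an output that needs only a small part of its source will lag far behind that source's decline. Receptor protein corresponds to the intact neurons or hair cells, and signalling to the stain or emissions. My inference runs the other way, though, so it is the output that I must measure. Starting the clock when the band fades would probably start it early, and I could mistake continued stimulation for transcriptional memory.

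Without any ligand, US28 behaves as though it has a large receptor reserve, probably because little is needed to saturate the pathway. A reduction of over 90% leaves about half the inositol phosphate signal, and undetectable receptor can remain strongly active. I'll assay sister wells throughout, normalise to incorporated label, and set time zero where they reach parental background. If leaky expression keeps them above it, I'll need to excise the gene inducibly before claiming that signalling has stopped.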